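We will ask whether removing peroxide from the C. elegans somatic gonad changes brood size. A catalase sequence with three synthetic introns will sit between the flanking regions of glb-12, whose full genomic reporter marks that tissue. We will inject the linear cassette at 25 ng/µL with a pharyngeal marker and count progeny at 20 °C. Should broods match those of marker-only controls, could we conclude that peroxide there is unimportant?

Review: The inference assumes that part of a gene will reproduce a pattern seen with all of it. Instructions for where a gene is active can lie within its introns, so replacing the gene body can remove them while leaving a construct that sequences perfectly. Here catalase displaces all four glb-12 introns. Normal broods could simply mean that the gonad made no extra enzyme, and you would dismiss peroxide without having tested it.

The glb-12 flanks drive somatic gonad expression only when the native introns are present, probably because these contain enhancers. Synthetic introns do not substitute. You can keep your cassette: amplify intron 1, introns 2 and 3 together, and intron 4 from genomic DNA, purify the three products, and co-inject each at 2–6 ng/µL. Confirm expression with a fluorescently tagged version, imaging at least ten animals from several lines beside the genomic reporter and lines lacking the fragments. Then count broods from mothers with visible enzyme in the somatic gonad.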